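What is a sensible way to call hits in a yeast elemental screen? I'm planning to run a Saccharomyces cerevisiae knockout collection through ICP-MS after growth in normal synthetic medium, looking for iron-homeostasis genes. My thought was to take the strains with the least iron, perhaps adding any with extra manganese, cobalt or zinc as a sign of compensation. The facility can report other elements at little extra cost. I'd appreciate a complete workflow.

Ask for molybdenum, and accept high Mo, low Fe or low Cu as a hit. In sufficient medium, losing high-affinity iron uptake can raise Mo while iron, copper and all three of your compensation metals remain statistically normal. Your filters could miss even FET3. Keep low Fe and Cu, though, because they do appear in uptake mutants under other conditions.

1. Pilot first, since support for the Mo-only pattern is slim. Make sure your medium supplies enough molybdate to quantify in cells. Confirm that Mo rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with your harvest and washes, and look at their Fe and Cu. Don't assume this works in buffered or iron-poor medium.

2. Aim for four cultures per strain, or risk losing about half your hits with single cultures. Request Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.

3. Correct for biomass and plate, then compute Z = (strain value − reference median) / robust standard deviation. Begin at 3.5 for Mo and −3.5 for Fe or Cu, tuning by control recovery and false discovery rate. Budget for a few dozen Mo hits genome-wide.

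4. Sort those provisionally. With Mo alone, or with low Fe or Cu, suspect iron uptake, iron handling or the copper supply that uptake requires. Low K and Mn alongside it suggest faulty mitochondria, your main alternative. Low Mg, P and Co suggest the vacuolar ATPase.

5. Before chasing molybdate or sulfate transporters, test chelator sensitivity and iron-regulon induction. See whether extra iron or copper normalizes growth and Mo. Check glycerol growth with and without the supplements, and note spent-medium pH.

That last step matters because Mo only nominates candidates. Some mitochondrial and general transcription mutants raise it alone, and plenty of iron-related knockouts leave it unchanged.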